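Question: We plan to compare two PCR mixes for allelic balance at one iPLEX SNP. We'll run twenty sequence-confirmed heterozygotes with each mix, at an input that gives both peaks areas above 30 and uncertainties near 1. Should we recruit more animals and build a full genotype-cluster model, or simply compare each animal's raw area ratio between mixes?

Best answer: Raw ratios can mislead when one of their terms ought to be zero, because stray signal then makes up that entire term. In iPLEX homozygotes, the missing allele often receives some area, probably baseline noise, which drags them toward the heterozygotes. That is the reason for subtracting area uncertainties, and pooled work also needs all three genotype means to locate the ends of its scale.

The trouble requires an absent or faint allele, however, and you have neither. Every animal carries both, and both peaks tower over their uncertainties. Subtraction would scarcely move them, and you aren't extrapolating toward either homozygote.

Use the raw ratios. Run both mixes on the same chip, calculate log(B/A) for each well, and report the mean for each mix, along with the mean paired difference and its confidence interval.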